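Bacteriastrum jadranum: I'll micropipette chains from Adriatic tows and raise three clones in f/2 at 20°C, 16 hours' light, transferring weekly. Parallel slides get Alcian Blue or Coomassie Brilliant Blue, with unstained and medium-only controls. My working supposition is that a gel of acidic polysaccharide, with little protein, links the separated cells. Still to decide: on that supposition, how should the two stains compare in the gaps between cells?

The telling feature is that the cells keep their spacing in a chain although the gaps look empty. A highly hydrated gel would fit, since its refractive index would be so close to that of seawater that it would be nearly invisible unstained. Alcian Blue is cationic and binds the carboxyl and sulfate groups of acidic polysaccharides, whereas Coomassie Brilliant Blue mainly binds protein.

Could growth in f/2 produce a coat that the cells lack in the sea? Diatoms do change their polysaccharide output in culture, particularly when nutrients run out, though weekly transfers should limit that. For culture to have created the link itself, wild chains would have to be held together by something else, which was then replaced in all three clones. That is far-fetched when the cells are picked from the tows already in spaced chains. Culture might change the thickness of the gel or add loose mucilage, but extra acidic polysaccharide would only strengthen the expected contrast. It doesn't alter the prediction.

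On my supposition, Alcian Blue should stain the gaps clearly, revealing a continuous blue matrix that bridges neighbouring cells and probably extends around the chain. Coomassie should leave the same gaps colourless or only faintly tinted. The cells themselves should take up Coomassie wherever the dye reaches their protein, which provides a useful internal check that the stain worked. A weak result in the gaps would mean little protein at this stain's sensitivity, without implying that there is none.

Unstained chains should show apparently empty gaps, and medium-only slides should show no organised matrix, even if a few specks of dye precipitate. Both stains give a blue colour, so I'll score the parallel slides against their own backgrounds. In each of the three clones, I expect the gaps to be Alcian Blue positive and Coomassie negative or very weak.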